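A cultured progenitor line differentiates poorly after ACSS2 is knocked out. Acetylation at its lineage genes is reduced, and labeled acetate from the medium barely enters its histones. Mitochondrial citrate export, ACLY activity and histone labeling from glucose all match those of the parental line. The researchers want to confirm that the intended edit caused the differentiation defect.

Histone acetyl groups come largely from citrate through ACLY and from acetate through ACSS2. An extract sums both supplies, so when citrate export is blocked, boosting the acetate route can raise the total without restoring fate.

Here the citrate route is intact and ACSS2 itself is missing. It follows that supplying ACSS2 restores the original source, with no assumption about substitution.

Proceed with ordinary complementation. Express wild-type or catalytically inactive ACSS2 near parental levels in the same acetate-containing medium, then score lineage gene acetylation and differentiation. Recovery with only the active enzyme confirms the cause.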